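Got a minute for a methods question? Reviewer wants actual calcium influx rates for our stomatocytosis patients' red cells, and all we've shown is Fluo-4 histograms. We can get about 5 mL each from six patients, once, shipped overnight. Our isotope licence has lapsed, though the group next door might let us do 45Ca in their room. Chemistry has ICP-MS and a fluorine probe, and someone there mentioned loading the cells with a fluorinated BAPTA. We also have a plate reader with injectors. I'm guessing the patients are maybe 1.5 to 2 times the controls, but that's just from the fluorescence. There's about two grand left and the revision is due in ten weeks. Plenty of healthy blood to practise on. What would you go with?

I'd go with 45Ca next door. Normal influx is only tens of µmol per litre of cells per hour, and tracer can resolve a 1.5-fold difference with replicated time courses from 5 mL. Ask your radiation safety officer this week whether their licence can cover you, and get a quote including disposal.

Remove white cells and platelets, then load with BAPTA-AM (about 100 µM at 5% haematocrit, with glucose and 5 mM pyruvate) to trap incoming calcium. Wash and incubate at 37 °C and 10% haematocrit with 1 mM calcium, about 10 µCi/mL tracer and 1 mM vanadate to inhibit the pump. Take triplicate 100 µL samples at 0, 10, 20, 40 and 60 minutes into ice-cold EGTA saline. Wash three times, precipitate with trichloroacetic acid and count the supernatant. Divide the initial slope by specific activity and cell volume.

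Spend three weeks practising, including on day-old blood, with Yoda1 as a positive control. Ship a healthy control with every patient sample, all in heparin. Report reticulocytes and rates per cell too, since patients' cells may differ in age and size.

If approval stalls, fall back on 5FBAPTA NMR, which gives absolute net uptake but few time points from your volume. Run washed, lysed cells at 37 °C and include the broad peak about 7.3 ppm downfield of free indicator in the bound total, since it appears to be calcium complex attached to protein. ICP-MS struggles with background calcium, and the plate reader would just give you more relative fluorescence.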